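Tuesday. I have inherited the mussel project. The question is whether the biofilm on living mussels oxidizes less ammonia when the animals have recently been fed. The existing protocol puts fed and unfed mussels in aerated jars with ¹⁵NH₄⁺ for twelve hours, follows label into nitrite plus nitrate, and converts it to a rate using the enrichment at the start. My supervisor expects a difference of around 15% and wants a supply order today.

Mussels excrete ammonium, and fed ones will probably excrete more. That ammonium is unlabeled, so the pool's ¹⁵N fraction, F, should fall fastest in exactly the jars where we expect lower rates. The protocol gives me approximately the true rate multiplied by average F over starting F. If that factor were 0.8 without food and 0.7 with it, identical biofilms would seem to differ by about 12%. Extra jars would only make the wrong answer more precise, and I could hardly see the curvature.

So I need labeled nitrite and sulfamic acid on the order, plus ammonium isotope analyses.

First, I will split each feeding group between jars receiving ¹⁵NH₄⁺ with plain nitrite and jars receiving ¹⁵NO₂⁻ with plain ammonium, keeping the doses identical.

Second, I will sample at 0, 4, 8 and 12 hours for the amounts and ¹⁵N fractions of nitrite and nitrate, stripping nitrite with sulfamic acid before reading nitrate.

Third, I will measure F at every sampling in the ammonium-labeled jars and divide product accumulation by its time average. This repairs the main weakness directly.

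Fourth, the nitrite-labeled jars will give me a rate that needs no F. Taking f as nitrite's mean labeled fraction across Δt, I get nitrite oxidation from R = Δ[¹⁵NO₃⁻]/(f × Δt) and ammonia oxidation from Δ[¹⁴NO₂⁻]/Δt + (1 − f)R.

Fifth, I must see whether label lost from nitrite is recovered as nitrate. The equations assume no other routes into or out of nitrite, and I cannot take that for granted with animal guts present. Since ammonium will probably differ between groups, I will compare first-order rate constants as well.

Finally, I will set the feeding effects side by side. A mismatch between methods that changes with feeding indicates unequal bias. I will believe a modest decrease only if the corrected or independent rates retain it.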